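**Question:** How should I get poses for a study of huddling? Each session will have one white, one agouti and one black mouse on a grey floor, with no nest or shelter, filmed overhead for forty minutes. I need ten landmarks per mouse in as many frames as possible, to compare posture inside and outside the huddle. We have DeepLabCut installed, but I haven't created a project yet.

**Best answer:** Most people would first worry about marking the mice, but three coat colors already tell them apart.

The harder matter is that half of your comparison takes place with the subjects pressed together. When a tracker must build individuals out of loose detections and then follow them through time, touching bodies offer several plausible groupings. Points probably get lost at those stages even when they are plainly visible.

With the obvious choice, multi-animal DeepLabCut, expect good skeletons for lone mice and incomplete or swapped ones in the huddle. Your surviving measurements would favor loose huddles, and could make huddled posture look more like solitary posture than it is. Extra labeling does little to repair this.

For a fixed, distinguishable trio, single-animal mode can give more correct keypoints, and it always returns every part you name. Create the project with `multianimal=False` and list 30 parts, such as `white_nose`, `agouti_nose` and `black_nose`. Connect parts only within a mouse. Label all three animals, with huddles well represented, in batches of about 200 frames until held-out accuracy stops rising.

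A returned point can still be wrong, particularly on a buried mouse, so flag sudden jumps and impossible body lengths. Then hand-label some unseen huddled and solitary scenes, and score each set by the share of all your labels recovered with the right mouse, landmark and position.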